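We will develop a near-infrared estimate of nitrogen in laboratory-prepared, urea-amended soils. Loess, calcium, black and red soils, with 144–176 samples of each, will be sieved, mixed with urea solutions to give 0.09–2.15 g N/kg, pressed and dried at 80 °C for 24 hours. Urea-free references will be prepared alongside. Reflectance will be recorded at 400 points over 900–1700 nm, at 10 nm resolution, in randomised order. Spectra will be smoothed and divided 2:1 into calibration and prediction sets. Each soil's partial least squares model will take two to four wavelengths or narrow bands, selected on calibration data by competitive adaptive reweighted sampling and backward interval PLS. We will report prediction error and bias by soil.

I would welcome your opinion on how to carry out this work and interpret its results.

The first thing to weigh is whether two to four bands can separate nitrogen from the soil background. They would struggle if mineralogy, organic matter and nitrogen form all varied independently. Here, however, each model covers one sieved soil with one added compound. Urea has N–H overtone absorption at roughly 1460–1530 nm, and at 10 nm resolution your 400 points are highly redundant. An absorbing band plus one or two that track baseline and water should retain most of the useful information, so a large loss of accuracy is unlikely.

Residual water deserves thought because its absorption near 1400–1450 nm overlaps the urea region. To mislead you, it would need to track dose or vary enough to mask a fairly weak signal, since even the top dose is under 0.5% urea by mass. Common drying and randomised reading should limit this, provided you use equal solution volumes and cool the samples in a desiccator.

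Some urea could also hydrolyse while the soil is warm and wet, with ammonia escaping, especially from alkaline soil. Prompt drying keeps that window short, and a proportional loss would mainly alter the calibration slope. Measuring total nitrogen on a few low, middle and high doses per soil will show whether the nominal values are adequate.

I would go ahead as planned, and I expect useful calibrations with accuracy close to that of full-spectrum PLS, which you can fit alongside. Keep all tuning within the calibration set, and keep pellets from the same mixture on the same side of the split. Report RMSE and bias in g N/kg, expecting differences among soils and the largest relative errors at the lowest doses. Interpret the models as estimates of added urea nitrogen in these four prepared soils. Native nitrogen in field samples would need its own calibration.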